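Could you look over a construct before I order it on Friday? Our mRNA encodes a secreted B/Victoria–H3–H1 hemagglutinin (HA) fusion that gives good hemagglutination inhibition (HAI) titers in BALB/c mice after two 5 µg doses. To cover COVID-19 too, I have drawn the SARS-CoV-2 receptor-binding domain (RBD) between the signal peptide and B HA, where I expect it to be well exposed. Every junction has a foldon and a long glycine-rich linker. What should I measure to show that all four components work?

Move RBD to the far end before ordering, so the chain reads signal peptide, B, H3, H1, RBD. A domain ahead of B HA can lower B titers, and your foldons and long linkers will not reliably prevent that. H3 can suffer as well. You should give up little by moving RBD, because it also raises binding antibodies from the last position. Keep your junctions as drawn.

Check that transfected cells secrete the complete chain. Then immunize with the new construct and your existing fusion side by side, and measure RBD-binding IgG plus HAI against all three strains. For each strain, subtract the control's mean log2 titer from the candidate's to get d. The geometric mean titer ratio is 2^d, and raising 2 to the confidence limits of d gives its interval.

That control matters because the evidence covers only one B/Victoria strain in mice. If influenza titers drop, retain your original fusion and mix it with an equal mass of a separate RBD mRNA.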